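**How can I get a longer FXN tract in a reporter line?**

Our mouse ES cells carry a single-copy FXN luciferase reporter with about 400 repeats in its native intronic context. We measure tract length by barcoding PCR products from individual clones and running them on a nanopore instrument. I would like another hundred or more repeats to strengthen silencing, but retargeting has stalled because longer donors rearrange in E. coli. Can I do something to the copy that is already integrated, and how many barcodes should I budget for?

Most people would reach for a D10A nickase, since it spares neighbouring DNA and is known to expand the C9orf72 repeat. That behaviour does not carry over reliably between motifs. Nick-driven gains have not been detected at either FXN or TCF4, and nobody knows why.

Start with ordinary wild-type Cas9. Cutting next to an FXN tract sounds destructive, but the large majority of clones retain their repeat length, and around 3% pick up an extra 100–240 units.

1. Find one guide that cuts about 15 bp outside the repeat, in sequence unique within your cells. Try each side separately if you can.
2. Let 120 pmol of Cas9 protein complex with 230 pmol of guide, then electroporate two million cells. Skip the donor and the antibiotics. Subclone an untreated batch too.
3. Recover the cells on feeders, replate on gelatin at 48 hours, and pick ten days after the pulse.
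4. Budget for 200–300 clones to get perhaps six to ten hits. The number needed for a 95% chance of one hit is ln(0.05)/ln(1−p), so about 100 at 3% and 300 at 1%.
5. Run your spanning PCR with the parent included. A barcode with no product could mean a deleted primer site, so do not call it a long allele.
6. Use the long reads to confirm length, look for interruptions and identify mosaic clones.
7. Read both flanks. You will probably find small indels, so compare luciferase against cut clones that did not expand. Make sure the guide still matches before cutting again.

Reports from different labs are mixed, the FXN evidence is slim, and nicks at other positions or on the other strand might work. Before buying all the barcodes, run a pilot with nuclease, nickase and untreated cells, and take p from your own reporter.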